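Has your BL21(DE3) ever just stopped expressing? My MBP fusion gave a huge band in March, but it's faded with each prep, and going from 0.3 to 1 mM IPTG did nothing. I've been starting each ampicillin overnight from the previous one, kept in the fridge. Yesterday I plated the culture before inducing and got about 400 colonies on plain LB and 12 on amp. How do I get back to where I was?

Your culture has mostly lost the plasmid: 12 out of 400 means only about 3% of cells still carry it, so extra IPTG can't help. Beta-lactamase clears the ampicillin, letting plasmid-free cells take over a little more with each passage.

1. Discard the fridge culture and transform fresh BL21(DE3) with the original plasmid, ideally a prep from March or earlier.
2. Start from a fresh colony in LB with 100 µg/mL carbenicillin, which lasts better than ampicillin, and 0.2 to 0.5% glucose to limit leaky expression.
3. Grow the starter for just a few hours, or overnight at 30°C. Pellet it and resuspend in fresh medium to remove the beta-lactamase, then dilute 1:100 with fresh antibiotic.
4. Induce at OD600 0.5 to 0.6 with 0.3 mM IPTG, using your March time and temperature. Test three colonies at small scale first, and repeat your plating check, which should now give similar counts on both plates.
5. Freeze an uninduced, early culture of a good clone in glycerol, and streak from that for each prep.

If fresh transformants also lose the plasmid quickly, the fusion is probably somewhat toxic. Move it to a kanamycin vector, or use a pLysS host if it's T7-driven (this won't tighten the tac promoter in pMAL). If they keep the plasmid but don't express, sequence it.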